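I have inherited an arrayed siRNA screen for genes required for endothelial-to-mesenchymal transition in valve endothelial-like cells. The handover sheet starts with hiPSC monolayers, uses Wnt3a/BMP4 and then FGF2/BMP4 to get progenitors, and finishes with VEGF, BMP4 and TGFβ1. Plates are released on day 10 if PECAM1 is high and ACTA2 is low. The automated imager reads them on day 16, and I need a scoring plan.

Every score will be scaled to the gap between induced and uninduced wells, so I need the uninduced ones to be endothelial on imaging day. The release stain cannot promise that. BMP4 and TGFβ1 may already have set a transition going that only shows later, which would squeeze my scoring window.

Nothing on the sheet demonstrates stability, so I will rederive. Day-4 progenitors will go onto Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, plus 10 µM Y27632 for one day. I will feed on alternate days, adding no BMP4, TGFβ1 or FGF2. After day 10, reference wells will stay on that full VEGF dose, while induced wells switch to 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

This recipe has thin support, and experience varies between labs, so a pilot comes first. I want my uninduced, control-transfected wells on day 16 to retain cobblestones, PECAM1 and nuclear NFATC1, with COL1A1, POSTN, CDH2 and TWIST1 near day-10 levels. Then I can order the library.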